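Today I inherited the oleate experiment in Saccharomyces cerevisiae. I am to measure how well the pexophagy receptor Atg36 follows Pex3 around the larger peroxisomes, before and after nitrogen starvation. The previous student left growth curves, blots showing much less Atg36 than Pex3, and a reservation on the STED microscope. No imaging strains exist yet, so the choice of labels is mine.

Using STED for everything is tempting, but so little Atg36 would probably appear as isolated specks. I could place it on peroxisomes, yet its profile would mostly record which molecules happened to be detected, weakening r. So Pex3 gets STED and Halo, the better labeller compared with SNAP. Atg36 gets GFP and a confocal scan. I will correlate them along the Pex3 trace, only on organelles above roughly 250 nm, my effective resolution. As this preference rests on signal quality alone, I will pilot the faintest condition for repeatable profiles.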